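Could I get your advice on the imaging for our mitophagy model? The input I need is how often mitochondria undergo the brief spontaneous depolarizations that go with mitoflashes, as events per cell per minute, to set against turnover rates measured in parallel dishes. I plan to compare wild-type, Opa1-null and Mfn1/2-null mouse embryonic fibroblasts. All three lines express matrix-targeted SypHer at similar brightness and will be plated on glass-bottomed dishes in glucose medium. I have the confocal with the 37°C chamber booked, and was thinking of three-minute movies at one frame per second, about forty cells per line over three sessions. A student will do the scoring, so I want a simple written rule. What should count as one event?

Your model needs depolarizations, whereas SypHer reports matrix pH. The two are linked because a fall in membrane potential lets the respiratory chain pump protons faster, briefly alkalinizing the matrix. Counting flashes therefore works only if that response is comparable in all three lines.

Here I have doubts. Losing Opa1 disrupts cristae and can impair respiration, and mitofusin loss can compromise respiration too. In glucose, such cells can look healthy while supporting their potential with glycolytic ATP. Their mitochondria could depolarize with little or no flash, so you might record a low rate where events are actually frequent, though laboratories report mixed results on whether such knockouts lose flashes while still depolarizing. Similar sensor brightness does not protect against this, and no SypHer threshold would recover the missing events.

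The other concerns seem smaller. One frame per second should catch events lasting several seconds, and forty cells over three sessions is a reasonable start. Three-minute movies at low laser power should limit light-induced events. Fragmentation changes how much mitochondrial material each event involves, but events per cell remains the quantity you asked for, provided a connected network responding together counts once.

I would therefore add low, non-quenching TMRM, around 5 to 10 nM, leave it in the bath, and score that channel. Tell the student that one event is a fall of at least 25% in background-subtracted TMRM intensity within three seconds, relative to the preceding ten seconds, lasting at least two frames and recovering at least halfway within a minute. Contiguous regions dimming together count once, can count again after recovery, and need no SypHer flash. Count onsets between 10 and 120 seconds, and divide by those 1.83 minutes.

Use that rule for all three lines, rejecting events where the SypHer image shows the mitochondrion leaving focus, and checking the threshold against noise in a few pilot movies before fixing it. I am confident that TMRM is the right channel, though less sure of the exact cutoff.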